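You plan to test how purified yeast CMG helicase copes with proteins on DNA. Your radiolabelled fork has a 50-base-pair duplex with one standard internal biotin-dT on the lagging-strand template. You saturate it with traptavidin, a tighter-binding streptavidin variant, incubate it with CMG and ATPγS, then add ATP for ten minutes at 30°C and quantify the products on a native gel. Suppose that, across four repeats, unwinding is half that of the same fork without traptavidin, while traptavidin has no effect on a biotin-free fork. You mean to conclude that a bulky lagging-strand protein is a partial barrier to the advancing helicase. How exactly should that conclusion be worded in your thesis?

Start with what the gel measures: the fraction of forks completely separated after ten minutes. To appear as product, a fork must load CMG, the helicase must start, and it must then get through the duplex. Your proposed sentence assigns the whole effect to that last step, so we need to see whether the experiment singles it out.

Several worries can be put aside. Four repeats make a chance result less likely. The biotin-free control shows that free traptavidin does not simply poison CMG. The biotin itself is present in both sides of your main comparison. Saturation makes it unlikely that the unwound half merely lacked protein, and also discourages one tetramer from linking several forks. Tight binding makes spontaneous release an unlikely explanation too.

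The order of addition matters more. Traptavidin is already on the DNA when CMG loads, and the entire duplex is only about 17 nanometres long, comparable to the helicase itself. A bound tetramer could therefore reduce productive loading. Half as many helicases, each passing freely, would give your result. The biotin-free fork cannot test this, because it never holds traptavidin near the loading site.

Even if loading is equal, size may not be the cause. A standard biotin-dT holds the protein close to the helix, where it could contact the DNA and make the strands harder to separate. A helicase that steers the lagging strand around its outside could be slowed by that stabilisation without being obstructed by bulk. Neither alternative is proven, but your measurement cannot exclude them.

Write: "Traptavidin prebound to an internal lagging-strand biotin-dT halved the yield of unwound product at ten minutes. This assay does not distinguish obstruction of advancing CMG from reduced loading or local duplex stabilisation." You can be confident in that wording. Leave out the claim that a bulky protein is a partial barrier, because it remains only one possible explanation.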